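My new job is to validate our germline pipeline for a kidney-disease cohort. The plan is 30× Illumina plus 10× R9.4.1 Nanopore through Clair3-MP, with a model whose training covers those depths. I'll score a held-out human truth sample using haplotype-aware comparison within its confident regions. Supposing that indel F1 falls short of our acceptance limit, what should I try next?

The obvious suspect would be equivalent indels written differently in the two files, but haplotype-aware scoring handles that. I'm less comfortable with our assumption that a scanty, error-rich input can only improve a solid one. A model has to distinguish real disagreement from noise, and with few observations it sometimes can't. Those failures can outnumber the cases that the extra input rescues.

For us, the Illumina reads would establish a repeat's length, and a handful of Nanopore reads would propose other lengths. Indel F1 would fall, and without a single-platform baseline I might blame the libraries and remake perfectly good ones.

So my first move should be to take reads away. This very combination can have about triple the error of Illumina alone, mostly to the cost of indels, and having it in the training data doesn't protect us. More Nanopore is an unlikely cure: near 30× it can help SNPs and duplications, yet still leave genome-wide indels worse.

Other labs don't all see the same thing, so I need our own numbers. I'll call each platform separately and score SNPs and indels overall, then within homopolymers, tandem repeats and duplications. If I'm right, the excess joint errors should cluster in the first two. I'll compute (1 − joint F1)/(1 − Illumina F1), and unless it is below one for indels, I'll move the pipeline to Illumina-only calling.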